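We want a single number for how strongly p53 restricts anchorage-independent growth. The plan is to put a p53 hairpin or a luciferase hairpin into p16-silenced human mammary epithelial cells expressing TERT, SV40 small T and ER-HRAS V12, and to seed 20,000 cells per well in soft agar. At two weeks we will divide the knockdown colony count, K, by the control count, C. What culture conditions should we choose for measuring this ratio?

K/C reveals p53's effect only when p53 holds C down. With continuous EGF, insulin and hydrocortisone, C is already large and knockdown adds little, so the ratio sits near one.

Assume, as is likely but unproven, that withdrawing these supplements creates a stress that engages p53. Then C should fall further than K, raising the ratio. An initial withdrawal does separate the lines, although its superiority is unproven side by side.

Therefore, plate washed cells with 10% serum, induce RAS immediately, and supply all three supplements only after three days.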